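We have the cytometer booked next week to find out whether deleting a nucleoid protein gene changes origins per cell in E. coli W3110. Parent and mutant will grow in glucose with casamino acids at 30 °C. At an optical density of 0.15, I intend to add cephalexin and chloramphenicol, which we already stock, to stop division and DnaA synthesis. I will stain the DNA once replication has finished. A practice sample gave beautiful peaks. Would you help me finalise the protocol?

Order rifampicin for the main measurement. Stopping DnaA synthesis does not immediately stop initiation, and the delay is longer with chloramphenicol despite its rapid effect on translation. Late starters complete their chromosomes and still give beautiful peaks. Your protocol would yield only an upper limit, perhaps 25% or so above a rifampicin count.

At your chosen density, give both strains rifampicin (300 µg/ml) and cephalexin (36 µg/ml) in one addition. Budget about four hours, but at 30 °C take later samples too, until the profiles no longer move. For each strain, weight every peak's chromosome number by its fraction of the population and sum to obtain origins per cell.

Other groups' results on the two drugs are mixed, so test them yourself by treating half of each culture with chloramphenicol (200 µg/ml) and cephalexin instead. The ratio of the means estimates your excess. Always compare mutant with parent under the same drug.

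If the mutant's rifampicin peaks never resolve, do not assign an origin count. Compare origin-to-terminus ratios in untreated cells as a separate measure of replication.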